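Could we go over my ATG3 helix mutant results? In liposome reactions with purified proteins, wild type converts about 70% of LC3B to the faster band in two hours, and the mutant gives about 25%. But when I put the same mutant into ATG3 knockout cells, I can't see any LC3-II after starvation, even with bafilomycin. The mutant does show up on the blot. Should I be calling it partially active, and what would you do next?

Not yet, because the mutant's faster band may not be lipidated. ATG7 activates LC3B by AMPylating it, and this soluble intermediate can run with LC3B-II, so even a dead ATG3 can look partially active. That would fit your cell result.

I'd first repeat the reactions alongside no-ATG3 and no-liposome controls. Omitting ATP won't help, as it removes both species. Before adding sample buffer, spin at about 180,000 × g for 30 minutes, check that the liposomes pelleted, and run equal proportions of pellet and supernatant. Count only the fast pellet band as lipidated, divided by total LC3B in both fractions. If the mutant's pellet matches the no-ATG3 control, report no detectable lipidation. If it's clearly higher, call it partially active in vitro, though wild type may have plateaued well before two hours, hiding a much larger rate difference.

If the activity is real and this is the N-terminal amphipathic helix, your liposomes may be compensating for weak membrane binding. High PE, small vesicles and plentiful enzyme all make the reaction more forgiving. In cells, slow lipidation also competes with ATG4 removing the product, which bafilomycin won't prevent. The other possibilities are that the mutant is underexpressed, an N-terminal tag is compounding its defect, or a little LC3-II is falling below your detection limit.

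Either way, run empty vector, wild type and mutant together in the knockout cells, with parental cells alongside. Use untagged constructs at matched, near-endogenous levels, and starve for two hours with and without 100 nM bafilomycin. Blot onto 0.2 µm PVDF and include a dilution series of the wild-type lysate to put a limit on what you could have missed. If wild type also fails, fix the construct or delivery before interpreting the mutant.

Then compare initial lipidation rates in vitro, sampling at 0, 5, 10, 20, 40 and 120 minutes on liposomes with about 20% and 50% DOPE, extruded through 100 and 400 nm filters. If the mutant falls further behind with less PE or larger vesicles, that supports a membrane-sensing defect.

If the gap stays constant or the mutant is inactive, check ATG3 loading with LC3B on a non-reducing gel, and membrane binding by flotation. Poor loading suggests a folding or ATG7 interaction problem. Normal loading and binding would point to the transfer step, since the helix also helps activate catalysis at the membrane.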